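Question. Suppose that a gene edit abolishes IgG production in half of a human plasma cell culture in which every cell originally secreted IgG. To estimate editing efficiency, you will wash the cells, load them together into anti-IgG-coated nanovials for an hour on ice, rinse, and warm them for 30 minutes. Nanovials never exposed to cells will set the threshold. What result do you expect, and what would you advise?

Model answer. Producers and non-producers share a space, and a mobile product is used to tell them apart. Whenever a product can move and then persist, production looks more widespread than it is. In plant roots, a fluorescent reporter can seep into adjoining cells, which then seem to express a gene that they have not switched on.

The unedited cells are the source here. They release some IgG even on ice, and the edited cells' nanovials capture it for good. The threshold control never encounters this antibody. Some edited cells will therefore score positive, and efficiency will be underestimated by an amount that must be measured.

Add unconjugated anti-IgG to the chilled cells at about 25 µg/mL before they meet the nanovials, so that stray antibody is bound in solution. Rinse twice with cold buffer on a strainer before warming, or the blocker will take up the real signal too. Keep collection to about 30 minutes, because longer capture makes moderate and strong secretors look alike.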